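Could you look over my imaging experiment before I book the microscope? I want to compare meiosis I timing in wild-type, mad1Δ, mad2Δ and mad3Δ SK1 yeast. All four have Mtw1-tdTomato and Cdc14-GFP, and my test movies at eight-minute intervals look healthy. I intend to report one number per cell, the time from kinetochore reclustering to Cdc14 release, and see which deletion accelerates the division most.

Build Rec8-GFP versions first, keeping Mtw1-tdTomato and leaving Cdc14 untagged. In mad1Δ and mad2Δ, Cdc14 is frequently released before kinetochores split, whereas wild type and mad3Δ keep the usual order. Your endpoint could therefore give two mutants an artificial lead.

1. Run a pilot for each genotype, confirm that bulk Rec8 loss accompanies poleward separation, and choose a common threshold.
2. Define anaphase I as the first frame of sharp, sustained Rec8 decline. Expect some pericentromeric fluorescence to persist.
3. Divide your total into reclustering to splitting, and splitting to Rec8 loss. Report both, because losing Mad1 or Mad2 prolongs the former and shortens the latter, so they partly cancel.
4. Use your current strains to plot release time minus splitting time, keeping the negative values. The gap between release and Rec8 loss is not established within single cells, so estimate it across your strains using splitting as the shared landmark.
5. Treat mad3Δ as your reference for checkpoint removal, remembering that it has its own defect in chromosome association with the spindle.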